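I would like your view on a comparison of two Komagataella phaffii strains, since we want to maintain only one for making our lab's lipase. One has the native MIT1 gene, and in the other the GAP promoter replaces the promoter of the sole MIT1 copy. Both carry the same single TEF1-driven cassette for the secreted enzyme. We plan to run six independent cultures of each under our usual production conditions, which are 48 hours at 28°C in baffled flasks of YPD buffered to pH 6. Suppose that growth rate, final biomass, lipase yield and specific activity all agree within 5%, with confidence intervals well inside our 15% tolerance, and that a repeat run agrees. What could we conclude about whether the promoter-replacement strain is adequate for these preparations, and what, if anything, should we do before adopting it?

What could replacing this promoter do? Mit1 activates methanol utilization genes, including AOX1. The GAP promoter will express it during growth on glucose, when it would normally be low, so I would consider whether unneeded methanol enzymes might compete with growth or secretion.

Could that undermine your comparison? I do not see how. The lipase is driven by TEF1, which does not rely on methanol induction, and both strains carry the same single cassette. Any indirect burden that matters should appear in growth, biomass, yield or specific activity, all of which you will have measured.

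Might a difference emerge once the glucose runs out? It could, because glucose repression lifts and GAP promoter activity changes as the cells turn to other carbon sources. But your 48-hour cultures include whatever transition occurs in a real preparation. Even if opposing effects cancel, or limited secretion masks a difference in synthesis, the harvested enzyme is what you need.

Could equal yields conceal poorer enzyme? Matching specific activity argues against appreciable extra misfolding or inactivation. Could the agreement just reflect a weak test? With six independent cultures per strain, intervals well inside a preset 15% tolerance and a concordant repeat, I would regard it as positive evidence of equivalence.

Should I ask for a methanol trial or a measurement of MIT1 expression? The strains might well differ on methanol, where Mit1 matters most, but these preparations use none. Neither result would change a decision about making this lipase in buffered YPD, and you are testing at your actual production conditions.

What would I conclude, then? Given those results, the promoter-replacement strain is adequate for these preparations, and I would adopt it without further testing. I expect routine batches to match those of the native strain within your tolerance, and I am highly confident of that.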